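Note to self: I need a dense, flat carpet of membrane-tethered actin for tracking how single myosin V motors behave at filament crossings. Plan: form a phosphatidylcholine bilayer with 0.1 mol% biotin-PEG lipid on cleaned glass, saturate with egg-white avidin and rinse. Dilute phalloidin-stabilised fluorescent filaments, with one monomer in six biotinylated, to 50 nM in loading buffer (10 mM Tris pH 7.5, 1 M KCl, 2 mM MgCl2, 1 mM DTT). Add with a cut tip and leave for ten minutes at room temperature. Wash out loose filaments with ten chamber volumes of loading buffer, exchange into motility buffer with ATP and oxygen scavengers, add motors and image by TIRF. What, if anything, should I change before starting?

On paper this looks ready to run. Biotin binds avidin tightly even in high salt, the filaments carry plenty of biotin, and phalloidin should keep them intact at 50 nM. If I did everything properly and still found only scattered filaments, where would I have lost them?

Probably not through a shortage of anchors, since 0.1 mol% gives over a thousand biotins per square micron. Rinsing removes the free avidin that would bundle filaments in solution, and the cut tip limits breakage. The wash shouldn't strip anything held at several points. Anchors can drift in a fluid bilayer, but that wouldn't leave it bare.

That leaves the initial capture. Long filaments diffuse slowly, so in ten minutes only those within a few tens of microns will reach the surface. At this concentration, a dense carpet needs most of those encounters to succeed, yet avidin covers only a few percent of an otherwise nonadhesive membrane. Egg-white avidin is positively charged at pH 7.5 and actin is negative, so attraction should help hold a filament nearby while its biotins find free pockets. In 1 M KCl, the screening length is about 0.3 nm and that help largely disappears. The bonds would be strong once formed, but too few might form before I wash.

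Is that likely enough to act on? Neutral avidin derivatives can tether actin, so charge isn't essential. But my short, dilute loading leaves little margin, and nothing here needs molar salt. Any protection against nonspecific sticking ends when I exchange into motility buffer anyway.

I'll lower the KCl to 50 mM for both loading and washing, and keep the rest. Before adding motors, I'll take a short TIRF movie of the first chamber to confirm that it has plenty of flat, steady crossings. I'm only moderately sure the original buffer would have given a sparse carpet, but fairly confident that lower salt is the better starting condition.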